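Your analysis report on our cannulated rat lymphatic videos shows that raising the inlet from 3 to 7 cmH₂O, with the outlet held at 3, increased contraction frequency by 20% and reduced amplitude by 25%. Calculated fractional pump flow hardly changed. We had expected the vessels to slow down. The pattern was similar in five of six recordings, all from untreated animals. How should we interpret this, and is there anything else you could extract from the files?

The likeliest explanation is that you raised distending pressure along with flow. With similar pipette resistances, going from 3/3 to 7/3 lifts pressure in the vessel from 3 to about 5 cmH₂O. Stretch speeds lymphatics up and, over this range, can reduce amplitude, which may mask any slowing from flow. These results therefore don't show that flow inhibition is missing.

Fractional pump flow is frequency multiplied by ejection fraction, so the opposing changes largely cancel. It estimates active pumping and excludes the flow driven by your gradient.

From the existing videos, I would extract the following:

1. End-diastolic and end-systolic diameters would show why amplitude fell. A larger diastolic diameter supports distension, although flow can also relax tone and these vessels are already fairly stiff at 5 cmH₂O.
2. The time course could separate the effects. An immediate acceleration followed by slowing over minutes would suggest a pressure response with flow inhibition developing on top.
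3. Valve number and positions, if visible, are worth noting. The leaflets should stay mostly open under this gradient, which would help confirm forward flow.
4. Diameter traces along the vessel would reveal shifted pacemakers or incomplete contractions, which can distort measurements at one site.
5. Individual vessel plots would show whether the sixth differed in baseline rate, size or tracking quality.

The videos alone can't give luminal pressure or shear stress. Shear needs a flow measurement or calibrated pipette resistances, and tone needs a calcium-free diameter.

The deciding experiment is to run 3/3, 5/5 and 7/3 in each vessel for about five minutes each, returning to baseline between steps. Comparing 5/5 with 7/3 isolates flow at the same mean pressure. You can also compare 3/3 with 5/1. If 5/5 reproduces the acceleration and 7/3 is slower than 5/5, both responses are working. If flow still does nothing, check for bubbles and unequal pipette resistance, since a restricted outlet raises pressure further, then test the endothelium with acetylcholine.

If these are mesenteric segments with three or four valves, even healthy ones often barely respond to this gradient in plain albumin saline, probably because their resistance limits shear. Check with a two-valve segment, or add 1 mM L-arginine to the luminal solution to support nitric oxide release and report that response as enhanced.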